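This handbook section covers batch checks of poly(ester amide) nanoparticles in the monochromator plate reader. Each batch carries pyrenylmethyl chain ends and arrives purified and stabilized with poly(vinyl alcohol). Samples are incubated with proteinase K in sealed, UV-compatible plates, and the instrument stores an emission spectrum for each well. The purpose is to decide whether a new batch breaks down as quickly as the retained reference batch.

1. Validate the reader against a cuvette fluorimeter, because plate performance is unestablished. Compare intact particles with particles hydrolysed in 2 mM NaOH (24 hours, 37 °C). Expect a rise from a water-like 0.61 to about 0.67–0.69, since the intact label already senses polar surroundings.
2. Load replicate wells with 6.5 µg/mL particles, read the baseline, and add proteinase K to 167 µg/mL. Include enzyme-free wells and check for immediate shifts to exclude artefacts.
3. Hold at 37 °C, excite at 339 nm, and scan 350–450 nm finely. Calculate R = I(387 nm)/I(376 nm), verifying the maxima because they move slightly.
4. Read every few minutes initially, continuing until R stabilizes. An endpoint is ambiguous because R can peak and partly fall back.
5. Plot R(t) − R(0), expecting gains of 0.03–0.08 with enzyme only. Compare batches by time to the peak, because R does not measure percent degraded.
6. Check with fixed-setting light scattering and mass spectrometry, because the peak precedes completion and does not prove cleavage.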